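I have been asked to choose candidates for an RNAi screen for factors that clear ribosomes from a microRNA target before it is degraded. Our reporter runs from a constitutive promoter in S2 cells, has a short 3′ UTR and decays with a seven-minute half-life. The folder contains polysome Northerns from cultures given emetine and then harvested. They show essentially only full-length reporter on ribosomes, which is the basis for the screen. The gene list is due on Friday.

The promoter was still firing when these cells were harvested. Intact reporter was therefore being topped up continually, and I would expect it to dominate these blots even if decay happened on ribosomes. The screen assumes a clearance step that we have not shown to exist.

Before picking genes, I need a gradient in which fragments have a fair chance of showing. I'll give 5 µg/mL actinomycin D for seven minutes, one half-life, so that existing transcripts start decaying without successors. That wait costs about half the intact RNA. Then I'll add 100 µg/mL emetine on top, harvest after ten minutes, and probe the fractions for each end of the coding region. The timing is only a starting estimate, so I'll include a three-minute interval and emetine alone.

If shortened polysomal RNAs appear with just the 3′ probe, I'll check that they move to lighter fractions when harringtonine replaces emetine. That would point to decay during translation, and we would need to rethink the screen before ordering anything.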